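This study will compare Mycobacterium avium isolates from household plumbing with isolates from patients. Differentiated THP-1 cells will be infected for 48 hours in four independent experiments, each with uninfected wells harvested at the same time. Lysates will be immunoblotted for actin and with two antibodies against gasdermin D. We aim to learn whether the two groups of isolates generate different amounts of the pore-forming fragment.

Every gel will include lysate from differentiated THP-1 cells given LPS (100 ng/mL, four hours) followed by nigericin (20 µM, 30 minutes). Only the band co-migrating with this reference fragment, normalized to actin, will enter the comparison. Limited evidence indicates that mycobacteria can induce two bands near 30 kDa, with only the upper matching the pore-forming fragment. Both antibodies may detect both bands, so neither size nor antibody agreement establishes identity, and pooling equal bands would double the estimate. We will resolve 1–2 kDa differences and report additional bands as unassigned.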